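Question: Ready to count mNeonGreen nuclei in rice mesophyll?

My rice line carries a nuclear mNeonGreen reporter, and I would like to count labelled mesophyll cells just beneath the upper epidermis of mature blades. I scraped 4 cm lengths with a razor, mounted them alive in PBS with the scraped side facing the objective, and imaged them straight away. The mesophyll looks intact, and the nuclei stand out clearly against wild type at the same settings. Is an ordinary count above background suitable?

Best answer: Yes, set your threshold from the wild type and count. The time to worry about mNeonGreen in rice blades is when they are fixed and put through ClearSee. Proteins differ in how well they tolerate that treatment. Scraping followed by three hours of fixation under cycled vacuum keeps mClover3 visible, whereas mNeonGreen is poorly preserved despite scraping or overnight fixation. Your pieces went under the microscope alive in buffer, so they never met the treatment that causes the loss. Live imaging suits this reporter, and your existing images will do.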